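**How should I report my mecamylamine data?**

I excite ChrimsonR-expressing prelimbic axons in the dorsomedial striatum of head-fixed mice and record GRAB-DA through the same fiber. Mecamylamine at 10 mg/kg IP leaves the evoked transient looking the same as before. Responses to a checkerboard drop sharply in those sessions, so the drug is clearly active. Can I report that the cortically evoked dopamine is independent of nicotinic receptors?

**Best answer:** This pattern arises because a systemic dose that blunts sensory dopamine can spare optogenetically driven release, even when that release involves nicotinic receptors. Intense stimulation might overwhelm a partial block, although that explanation is untested. Your checkerboard therefore cannot validate the negative result.

Use an optofluid cannula to stimulate, record and deliver drug at one spot. Take a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for 10 minutes, and record again. Compare with saline in the same animals. Local delivery can remove over half of a response that injection leaves intact.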